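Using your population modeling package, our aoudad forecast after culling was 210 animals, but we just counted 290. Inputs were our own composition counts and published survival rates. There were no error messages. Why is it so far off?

My best bet is that the inputs understate your herd's starting size or growth, though I can't tell which without seeing the run. Neither would trigger an error. First see whether 290 falls within the forecast interval once count uncertainty is included. If the gap remains, I would consider these causes in order:

- The starting population was too low. Aoudad are easily missed in broken country, and composition counts give only a minimum. Correct for detection, and check whether the latest survey had better coverage or conditions.
- Published survival is too low for your herd. Introduced aoudad with few predators can survive very well, and rates from hunted herds already include harvest, so subtracting your cull counts that mortality twice. Try adult female survival of 0.90 to 0.95 before removals.
- Recruitment was underestimated. Aoudad can breed young, twin and give birth over much of the year, so one survey misses lambs. Check your rates against any pregnancy records from the cull. Yearlings of both sexes may also have been counted as ewes, diluting the lamb ratio and costing a few percentage points of growth a year. If yearlings are implausibly scarce given the previous year's lambs, use R = lambs / (ewes + all yearlings) and model female lambs as 0.5 × R × (adult ewes + 2 × yearling ewes). The 2 restores the yearling rams, assuming the sexes are seen equally.
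- The cull was entered differently from how it happened. If it took mostly rams but the model spread it across both sexes, too many breeding ewes were removed. Enter actual removals by sex, age and timing relative to births.
- Animals moved in. If neighboring land holds aoudad, add immigration or model the larger area.

The quickest way to separate these is to compare predicted and observed numbers by class. Extra lambs and yearlings point to recruitment, extra ewes with too few rams to the cull entry or misclassified yearlings, and a proportional excess everywhere to starting size or detection. Then rerun with survival set to 1. If you still counted more adults than predicted, survival alone cannot explain the gap.

If nothing fits, work through one year in a spreadsheet. Should it disagree with the package, send us the inputs, script and version number. Otherwise, repeat the count with double observers. Meanwhile, plan the next cull around at least 290 animals, provided no groups were counted twice, and concentrate on adult ewes.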